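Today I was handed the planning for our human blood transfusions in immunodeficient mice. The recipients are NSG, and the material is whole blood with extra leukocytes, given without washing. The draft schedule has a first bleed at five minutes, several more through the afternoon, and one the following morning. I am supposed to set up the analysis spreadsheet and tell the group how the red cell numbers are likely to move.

Most people would set five minutes to 100% and pencil in a drop followed by partial recovery. But I need to ask what happens before that bleed. Sequestration is already well underway, so I would be dividing everything by the bottom of the drop. Only the upswing would show.

I will therefore tell the group to anticipate values over 100% for two to four hours, and little remaining by morning. I won't promise a peak height on such slim evidence. First I'll request tightly spaced pilot bleeds, starting at one minute, to find our own minimum.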